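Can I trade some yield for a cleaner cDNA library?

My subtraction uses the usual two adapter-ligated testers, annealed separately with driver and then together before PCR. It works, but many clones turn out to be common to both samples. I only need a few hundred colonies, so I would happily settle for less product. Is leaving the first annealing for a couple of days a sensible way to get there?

Lengthen the first hybridization only if you also push the second harder, by taking polyethylene glycol (PEG) from 5% to about 15%. Give the separate tubes around 45 hours at 68 °C, merge them with no new denaturation, add the PEG and leave them another 24 hours. The stock volume is V × (target − current)/(stock − target), where V is the merged volume. With 40% stock, that means 4 µl per 10 µl.

Time alone may cost you the entire library. Your PCR needs duplexes with a different adapter at each end, and these form only after merging. By then the leftover strands are so sparse that pairing has almost stopped. On paper the yield declines gently, but in practice it can drop below detection, so don't rely on extra cycles. Fresh driver brings no adapter-bearing strands either. PEG works because it crowds the strands you still have.

Trouble can begin beyond about 18 hours, though that boundary is not well established across samples. Check a few durations with and without the addition. If your buffer must stay unchanged, use about 8 hours.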